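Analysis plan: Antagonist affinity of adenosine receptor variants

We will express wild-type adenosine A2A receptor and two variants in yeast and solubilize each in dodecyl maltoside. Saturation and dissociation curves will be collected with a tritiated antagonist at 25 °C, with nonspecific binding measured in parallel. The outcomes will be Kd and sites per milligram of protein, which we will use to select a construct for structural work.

Some solubilized receptor binding peaks and then declines despite single-exponential dissociation, so half-lives alone will not set our incubation. For each construct, we will first measure specific binding near Kd at 20 minutes and 1, 3, 9, 15, and 21 hours. A continuing rise will prompt longer sampling, and a continuing fall will prompt a cooler repeat for suspected inactivation. Where binding rises and holds, we will collect saturation data at the earliest stable time. Where it peaks and settles, early readings would overstate final binding, so we will use the later plateau.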